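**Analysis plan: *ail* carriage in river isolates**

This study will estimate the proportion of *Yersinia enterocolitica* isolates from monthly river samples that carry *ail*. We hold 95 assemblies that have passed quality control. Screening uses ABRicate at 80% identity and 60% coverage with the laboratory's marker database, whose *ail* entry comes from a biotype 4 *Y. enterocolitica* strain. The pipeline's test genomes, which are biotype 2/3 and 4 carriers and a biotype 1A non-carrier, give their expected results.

**Rationale.** The standard approach treats a missing database hit as absence, which fails if the stored gene is too unlike the version in the sampled species. With VFDB at 80% identity and 60% coverage, ABRicate can miss all *Y. enterocolitica* carriers of *ail* while still finding other virulence genes and the *Y. pseudotuberculosis* version. A reference from another species is the likely explanation, although this has not been directly demonstrated. Negatives from such a search need a same-species positive control and confirmation by annotation.

Our *ail* entry comes from *Y. enterocolitica* itself, and the pipeline already recognizes known carriers of that species. The concern therefore does not apply, and we will use the standard screen without an added annotation stage.

**Procedure.**

1. We will screen all 95 assemblies against the laboratory database with `--minid 80 --mincov 60`, keeping the database version fixed throughout.
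2. We will merge the reports into one table with a row for each isolate, linked to its sampling site and month.
3. An isolate will count as positive when an *ail* match meets both thresholds. All others will count as negative.
4. We will divide the number of positives by 95 and give a 95% binomial confidence interval, noting that repeat isolates from one site may not be independent.
5. We will tabulate the other markers beside *ail* to describe the collection.

**Reporting.** The report will state the count, software and database versions, reference accession, thresholds and results for the test genomes. If no river isolate gives a hit, we will report that none of the assemblies carried *ail* by these criteria. We will not assign biotypes or declare isolates harmless from this marker alone, because some biotype 1A strains carry it and the clinical role of that biotype remains unsettled.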